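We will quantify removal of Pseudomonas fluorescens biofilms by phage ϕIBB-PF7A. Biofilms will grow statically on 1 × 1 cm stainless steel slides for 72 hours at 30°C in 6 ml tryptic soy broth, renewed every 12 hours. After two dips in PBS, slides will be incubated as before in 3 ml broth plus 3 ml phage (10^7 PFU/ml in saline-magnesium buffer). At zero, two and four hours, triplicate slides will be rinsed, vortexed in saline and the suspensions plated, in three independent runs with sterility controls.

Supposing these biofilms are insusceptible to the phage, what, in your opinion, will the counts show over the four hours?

The transfer into broth diluted by half with phage buffer deserves a moment's thought, since an abrupt change of medium can release cells from a biofilm. To mimic phage activity, however, it would have to remove a large share of the attached population within four hours, and these conditions make that unlikely. Half-strength tryptic soy broth is still rich, the saline-magnesium buffer is osmotically mild, and magnesium tends to stabilize the matrix. The temperature is unchanged and there is no flow. These biofilms have also been through repeated medium changes, and the PBS dips remove loose cells before the first count. Every time point then receives the same rinse.

I would therefore expect counts from insusceptible biofilms to stay near their starting value at two and four hours, or rise modestly as the cells use the fresh nutrients. As a rough estimate, they should remain within a few tenths of a log of the initial CFU per slide, which is comparable to ordinary variation between slides, with no sustained decline.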